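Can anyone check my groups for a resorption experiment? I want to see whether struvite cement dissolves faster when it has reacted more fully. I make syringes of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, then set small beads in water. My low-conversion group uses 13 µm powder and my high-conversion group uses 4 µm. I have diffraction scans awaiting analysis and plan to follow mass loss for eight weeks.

Your groups probably differ in mineral rather than conversion. In glycerol pastes, fine powder reacts no further and can give dittmarite with barely any struvite. Water supply seems to matter more than surface area, even at small dimensions.

That pattern is established only narrowly, so refine your scans for struvite, dittmarite, newberyite and leftover powder, then relabel the groups by composition. Otherwise you could credit conversion for a difference between hydrates.

Make your struvite beads from coarse powder, swapping in about 25% fines only if injection requires it. Don't presume that either hydrate resorbs better.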